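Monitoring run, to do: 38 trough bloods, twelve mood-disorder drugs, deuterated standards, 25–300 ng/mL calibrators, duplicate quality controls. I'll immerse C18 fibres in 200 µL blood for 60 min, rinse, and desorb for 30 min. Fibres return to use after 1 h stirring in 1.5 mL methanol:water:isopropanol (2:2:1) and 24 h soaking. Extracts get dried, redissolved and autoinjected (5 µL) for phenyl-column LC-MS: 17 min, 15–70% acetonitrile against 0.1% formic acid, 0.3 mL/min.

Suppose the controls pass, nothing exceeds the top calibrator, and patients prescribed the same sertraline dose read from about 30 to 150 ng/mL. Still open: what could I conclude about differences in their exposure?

We have a fivefold spread, about 120 ng/mL, so let's ask whether the method could have created it. Sertraline is a lipophilic base, and some could linger on a reused fibre or in the injector. To turn 30 into 150 ng/mL, however, even a preceding sample at 300 would have to pass on about 40% of its signal. Each fibre is desorbed, stirred for an hour in a large excess of mostly organic solvent, and soaked for a day, so very little should remain. Injector carryover is typically well below 1%. Even a full 1% adds only about 3 ng/mL, which is noticeable at the bottom of the range but cannot explain the spread. A reused-fibre blank and a blank injection after the top calibrator would document its size.

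Could differences between the bloods matter instead? Fibres extract free drug, so protein binding and haematocrit can alter recovery, and coextracted material can alter ionisation. Deuterated sertraline, equilibrated with the blood before extraction in the usual way, experiences nearly the same effects, so the ratio reports total concentration. With passing controls, we might allow roughly 15–20% error, which leaves 24–36 far from 120–180 ng/mL.

We can conclude that these patients really differ about fivefold in trough whole-blood sertraline concentration, although we shouldn't rank those whose readings are close. That spread is plausible at one prescribed dose, given differences in metabolism, interacting drugs, adherence and time since dosing. The run does not tell us which cause applies to whom, and we should keep the conclusion to whole-blood trough exposure, since plasma reference ranges do not transfer directly.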